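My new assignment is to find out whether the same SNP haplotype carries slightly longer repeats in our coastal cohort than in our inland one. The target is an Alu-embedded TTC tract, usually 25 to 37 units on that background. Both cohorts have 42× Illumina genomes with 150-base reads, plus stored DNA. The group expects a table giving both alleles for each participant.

Calling lengths from these genomes is tempting, but such tracts leave little of each read for anchoring, and what remains is Alu. Standard callers could disagree with long reads for most of my carriers, sometimes returning convincing homozygotes.

The Illumina data will therefore only identify haplotype carriers. Every participant I compare gets long-range PCR from unique flanks, roughly 3,000 nanopore reads across the tract, and TRGT genotyping. Both cohorts must share one basecalling model, or software could create a regional difference. I won't label the table exact until capillary sizing of a subset agrees.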